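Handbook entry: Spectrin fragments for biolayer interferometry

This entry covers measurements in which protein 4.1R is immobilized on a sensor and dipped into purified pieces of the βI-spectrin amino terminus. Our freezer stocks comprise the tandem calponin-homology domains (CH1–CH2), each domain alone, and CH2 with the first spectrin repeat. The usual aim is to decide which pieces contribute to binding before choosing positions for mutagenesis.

Add a fragment that lacks both CH1 and the first helix of CH2 before ruling any piece out.

1. Find that helix on a structure and begin the insert immediately after it. The helix dampens 4.1R binding, and every stock containing CH2 retains it, so those stocks can agree with one another and still understate what CH2 can bind.
2. Continue through the linker and first repeat, because sites can cross junctions.
3. Prepare an otherwise identical protein with the helix restored. A difference within this pair can then be assigned to the helix.
4. Check both by gel and size exclusion, since degradation can hide binding and aggregation can imitate it.
5. Run the same dilution series for both. One high concentration can make weak and strong binders look similar.
6. Include sensors carrying an unrelated protein and, if available, a nonbinding 4.1R point mutant. An opened fold may be sticky.
7. Report a specific gain as consistent with masking. Its relevance in cells needs a separate test.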